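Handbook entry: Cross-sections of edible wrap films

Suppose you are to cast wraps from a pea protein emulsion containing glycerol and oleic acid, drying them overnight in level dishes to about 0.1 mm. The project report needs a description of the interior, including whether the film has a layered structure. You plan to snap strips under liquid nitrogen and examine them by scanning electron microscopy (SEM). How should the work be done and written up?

Use fracture SEM as planned. It can miss layers in pea protein films made with candelilla wax, which look unlayered when fractured but show three layers in stained optical sections. The lipid here is oleic acid, however, and with that lipid in pea protein, the unlayered SEM reading agrees with the other checks. The routine procedure suits this job.

1. Mark the air side before peeling each film, so that every feature can be placed relative to the top and bottom.
2. Cut strips from several positions and dry them in a desiccator. Sampling across the dish keeps one odd spot from standing for the whole film, and dry specimens behave better under vacuum.
3. Cool each strip in liquid nitrogen and snap it with cold forceps, using eye protection and good ventilation. A brittle break exposes the interior without the smearing that a blade can cause.
4. Mount the pieces with the broken edge upward and apply a thin conductive coating. This limits charging, which would distort the image.
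5. Photograph the full thickness first, then move closer near the top, middle and bottom. The overview shows any boundaries, while the closer views show pores or droplets. Keep the beam exposure low, since protein films are easily damaged.
6. Repeat on the other strips. A ridge that appears in just one piece may be a mark left by the break.
7. Record the thickness, whether the matrix is compact, and any globules or boundaries that you can clearly see. Include scale bars and label the air side, so that readers can follow your description.

If the matrix runs continuously from face to face, write that no separate layers were resolved, and put the micrographs in the report.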